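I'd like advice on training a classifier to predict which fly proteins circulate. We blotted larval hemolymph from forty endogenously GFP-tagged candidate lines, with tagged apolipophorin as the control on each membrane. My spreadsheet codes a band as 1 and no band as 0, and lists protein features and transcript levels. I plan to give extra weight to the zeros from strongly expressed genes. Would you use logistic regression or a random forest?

Your only control is among the most abundant hemolymph proteins, so you do not know what a zero means. These blots may miss half or more of circulating proteins through misfolding, tag loss or background. Either model could simply learn what blots well.

That miss rate is only loosely established, so measure yours before fitting. Blot at least five known circulating proteins under identical conditions, with comparable tags and a matching spread of abundance, size and processing. Score all lines for reproducible bands at the fusion size, absent from untagged larvae and exceeding an intracellular GFP leakage control.

With k of n controls detected, keeping failures in n, sensitivity is s = k/n and the false-negative rate is 1 − s. Add a Wilson interval, then compare your positives with 40 × s. If they are close, your data may contain hardly any true negatives. A large deficit suggests false candidates or easier controls.

Meanwhile, recode the zeros as unknown and drop the weighting. Transcript abundance need not predict detection, which you can examine with a Mann–Whitney test.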